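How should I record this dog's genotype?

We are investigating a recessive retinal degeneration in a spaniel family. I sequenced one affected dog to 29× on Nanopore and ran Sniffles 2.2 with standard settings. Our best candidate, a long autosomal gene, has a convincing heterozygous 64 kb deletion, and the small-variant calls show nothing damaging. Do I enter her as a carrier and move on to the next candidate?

Best answer: Enter her as undetermined until you have looked at depth. Sniffles can get one deletion right and drop a larger one on the other chromosome. Above 50 kb, it requires a deletion's central depth to be under about 0.66 of its flanking depth. A heterozygote should give 0.5, so patchy coverage can push a real event over the limit.

Plot binned depth over the gene and a few megabases each way, widening the bins until normal regions look steady. Copy number is 2 × local depth / diploid baseline.

Then rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which can restore a discarded deletion. Believe new calls only if depth and junction reads agree. Large gains can stay uncalled even after tuning and realignment, so judge those from the plot.

If a second variant appears, phase the pair with reads or optical mapping. She is a carrier only if the other exons have normal dosage and no credible second variant emerges. Evidence for these settings is limited, so try them on a known deletion too.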